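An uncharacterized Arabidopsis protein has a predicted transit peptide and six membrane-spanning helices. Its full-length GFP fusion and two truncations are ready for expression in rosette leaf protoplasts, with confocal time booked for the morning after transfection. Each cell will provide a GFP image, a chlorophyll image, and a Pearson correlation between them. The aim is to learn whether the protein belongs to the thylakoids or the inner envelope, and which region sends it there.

Incubate half of each transfection in light and half in darkness. The reason follows from how the image forms. GFP marks wherever the protein has arrived, and a thylakoid protein must first be imported and then delivered. Darkness allows import but can stall delivery, possibly because insertion needs the stronger proton motive force of illuminated thylakoids. A standard dark night can therefore make even a six-helix protein look stromal.

1. Because the cells need light overnight, raise donors on a reversed cycle of 12 hours light and 12 hours dark. Matching incubation to their day gives more healthy protoplasts.
2. Because both stroma and envelope correlate poorly with chlorophyll, co-transfect an inner envelope marker. Also run a soluble stromal marker in both conditions.
3. Wash the cells and divide them between two plates in W5 solution. Hold both at 22 °C for 12 hours, one dark and one lit. The best intensity is unknown, so begin with the plants' growth light.
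4. Image about 16 cells per condition, unmixing GFP from chlorophyll if possible, and correlate GFP with chlorophyll and the envelope marker. Expect chlorophyll values around zero for stroma and 0.7 for thylakoids. Envelope proteins should track their marker much more closely than chlorophyll.
5. If light moves the fusion onto chlorophyll but leaves the stromal marker distinct, take the illuminated location as its destination. If the plates match, use either.
6. Read the dark truncations as envelope retention versus stromal release. Check released constructs in light, since release does not guarantee thylakoid delivery.

For cells already kept dark overnight, try five hours of illumination, although this rescue is less well documented. Adding cycloheximide as the lights come on tests whether existing protein relocates.

The light requirement is known from one overexpressed protein and its truncations, which is why yours needs both plates. Proving insertion also takes biochemical tests.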